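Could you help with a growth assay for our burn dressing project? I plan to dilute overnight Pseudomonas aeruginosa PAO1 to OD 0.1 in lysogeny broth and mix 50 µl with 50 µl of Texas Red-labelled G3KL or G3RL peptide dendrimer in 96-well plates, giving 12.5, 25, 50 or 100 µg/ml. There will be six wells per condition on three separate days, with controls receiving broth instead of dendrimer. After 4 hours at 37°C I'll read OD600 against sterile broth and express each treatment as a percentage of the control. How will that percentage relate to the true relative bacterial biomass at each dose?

I need to compare everything that removes 600 nm light from these wells. The bacteria start at a cuvette OD of 0.05, and 100 µl gives a path of about 0.3 cm. After four hours, I would roughly expect controls to read 0.2 to 0.5 above broth.

The peptide itself barely absorbs there, but Texas Red peaks near 595 nm, with an extinction coefficient of roughly 80,000 per molar per centimetre. Assuming one dye on a dendrimer of 5 to 7 kDa, 100 µg/ml is about 15 to 20 µM. That gives roughly 0.4 absorbance units, with about 0.2, 0.1 and 0.05 at the lower doses. The top dose alone could match the entire control culture, and a broth blank removes none of it. Sparser labelling would reduce this, but even a quarter of that amount would matter.

I also wonder about these cationic dendrimers precipitating broth components or clumping cells. That could alter scattering, but it is less certain and probably smaller than the dye absorption.

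I therefore expect the percentage to overestimate biomass, increasingly with dose, hiding inhibition. The error is roughly 10 to 25 percentage points at 12.5 µg/ml and could reach 100 or more at 100 µg/ml, so fully inhibited wells might look untreated. I would read all wells at 700 to 750 nm, beyond the dye's absorption, and subtract cell-free blanks for each dendrimer and dose. Unlabelled dendrimers would also avoid the problem, and colony counts would establish whether any inhibition reflects killing.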